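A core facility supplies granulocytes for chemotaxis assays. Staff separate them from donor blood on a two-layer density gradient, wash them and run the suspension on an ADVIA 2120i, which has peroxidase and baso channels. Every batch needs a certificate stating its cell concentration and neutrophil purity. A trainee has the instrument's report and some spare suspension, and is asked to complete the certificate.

Measure purity on a stained cytospin or by flow cytometry with lineage markers.

Question 1. Why would the printed purity mislead?

Separation makes neutrophils release myeloperoxidase, so peroxidase-based analysers call some of them monocytes. A clean batch can look contaminated.

Question 2. Which reading remains usable?

The baso channel's total does, because it relies on nuclear features. Multiply it by the independently measured neutrophil fraction to obtain the neutrophil concentration.

Question 3. How can staff check this locally?

Published evidence is limited, so they should compare suspension and whole-blood plots, looking for a leftward neutrophil shift in the peroxidase plot with an unchanged baso position.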